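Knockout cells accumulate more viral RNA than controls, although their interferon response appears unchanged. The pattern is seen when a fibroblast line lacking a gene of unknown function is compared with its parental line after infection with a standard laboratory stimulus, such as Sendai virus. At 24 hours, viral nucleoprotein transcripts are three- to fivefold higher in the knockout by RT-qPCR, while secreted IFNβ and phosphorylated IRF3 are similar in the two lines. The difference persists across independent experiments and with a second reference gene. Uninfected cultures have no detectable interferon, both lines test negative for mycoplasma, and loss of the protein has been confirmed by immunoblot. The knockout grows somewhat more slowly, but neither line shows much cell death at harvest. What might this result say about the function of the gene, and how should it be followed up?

The gene may restrict the virus directly, act in interferon signalling or as an effector, or contribute to sensing. Wild-type Sendai can induce normal interferon despite a partial RIG-I pathway defect, and IRF3 can activate normally while NF-κB or IRF7 is impaired. How often this happens is unclear, but equal interferon despite more viral RNA makes it worth checking.

The first priority is to exclude a clonal artefact, particularly given the slower growth. Re-express the gene at near-endogenous levels and test independent knockouts, matching cell numbers at infection. Titrate the supernatants to establish whether infectious yield also rises, and assay them for IL-6 and IFNα to probe NF-κB and IRF7, respectively.

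Then infect both lines with and without 1 µM ruxolitinib. A persisting difference suggests interferon-independent restriction. If the gap closes, measure STAT1 phosphorylation, ISG induction and antiviral protection across an IFNβ titration. Normal signalling with weaker protection suggests an effector role.

Next, sample viral RNA, IFNB1 and IRF7-dependent IFNα transcripts (non-α4 in mouse) at 2, 4, 8 and 24 hours. Excess viral RNA from the outset suggests increased attachment or entry, later divergence suggests replication or RNA stability, and delayed interferon points to sensing. Nucleoprotein staining will distinguish more infected cells from more virus per cell. Use a stock low in defective genomes, which strongly induce interferon and can mask differences. Before excluding sensing, compare Sendai lacking its C or V interferon antagonist, Newcastle disease virus and transfected in vitro-transcribed dsRNA.

If rescue succeeds, testing VSV and EMCV will show how broad the effect is, and localisation and interaction studies become worthwhile.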